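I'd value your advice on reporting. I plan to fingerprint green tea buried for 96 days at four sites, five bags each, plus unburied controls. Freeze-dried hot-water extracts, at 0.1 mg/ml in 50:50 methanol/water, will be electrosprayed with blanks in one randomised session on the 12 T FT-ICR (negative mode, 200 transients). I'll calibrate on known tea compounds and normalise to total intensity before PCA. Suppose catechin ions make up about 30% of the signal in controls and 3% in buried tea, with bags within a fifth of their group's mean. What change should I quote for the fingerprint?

The instrument responds to ions that form in the spray and reach the cell, so after normalisation each peak represents a share of the detected signal. The first concern is whether variation in spraying or detection could create the contrast. If burial changed nothing, controls and buried bags would show similar catechin shares, with scatter unrelated to group. Normalisation removes overall sensitivity changes, and a single randomised session keeps drift from lining up with treatment. An artefact would need to be about tenfold and selective for buried samples, whereas all variation within groups is only a fifth of the mean. Controls span roughly 24–36% and buried bags 2.4–3.6%, so this explanation does not hold up.

The second concern is what else affects that share. Soil-derived compounds or decomposition products could add signal or compete with catechins for charge, and spraying equal concentrations of dried extract hides any fall in extract yield. These effects could matter considerably for a claim about milligrams of catechin per bag. They do not undermine a statement about the fingerprint, which is defined by relative ion signal. Unrelated ions of the same nominal mass should largely be resolved at 12 T, although isomers such as catechin and epicatechin are counted together. A large decline is also chemically reasonable, since catechins leach, oxidise and are degraded readily.

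The change to quote is an approximately tenfold fall in the catechin share of total negative-ion signal, from about 30% in unburied tea to about 3% after 96 days. That is a 90% relative decrease, or 27 percentage points. Even the most extreme pairings of bags give roughly sevenfold to fifteenfold, which is a range and not a confidence interval. It should be labelled as relative signal, bearing in mind that the remaining ions collectively rise about 1.4-fold in share through normalisation alone.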